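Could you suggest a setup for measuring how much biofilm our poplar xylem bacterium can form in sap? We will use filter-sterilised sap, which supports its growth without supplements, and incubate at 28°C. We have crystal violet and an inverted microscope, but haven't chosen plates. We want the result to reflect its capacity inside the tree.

Starvation is the obvious concern, but your sap supports growth. The less obvious issue is that choosing a plate also chooses what the cells must cling to. A model habitat with the right fluid and the wrong solid can feed an organism without letting it settle. Here, bare PVC or glass could make a good biofilm former look poor in sap, even if it performs well in broth, probably because neither resembles a cellulose-rich vessel wall.

Use glass-bottomed wells and try a carboxymethyl cellulose–dopamine coating. On limited evidence, it can give about six times the coverage. Apply the conjugate at 5, 10 and 20 mg/mL in water, with 20 µL of 1 M NaOH per mL, overnight at 37°C, then rinse three times. Leave some wells bare.

Inoculate sap and rich medium at OD600 0.1, stain after 24 hours, and image at least ten fields per condition. Keep whichever coating most clearly distinguishes cultures from matched cell-free blanks.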